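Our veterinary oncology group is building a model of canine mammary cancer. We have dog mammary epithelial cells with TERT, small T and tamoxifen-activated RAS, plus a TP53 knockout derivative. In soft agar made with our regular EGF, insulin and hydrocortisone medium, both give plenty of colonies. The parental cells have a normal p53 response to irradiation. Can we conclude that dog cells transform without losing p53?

Test the feeding schedule first. In comparable human cells, a steady supply of those supplements can permit colonies despite normal p53, obscuring what its loss contributes. Wash both lines and plate them with RAS inducer, excluding EGF, insulin and hydrocortisone from both agar layers and the overlay. Return all three on day 3 and keep inducing. Transfer to dog cells is uncertain, so include your current schedule for comparison. If parental colonies become scarce while the knockout still grows well, you have shown p53 dependence after temporary supplement deprivation.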